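Dear colleague,

Preparing a sample can strip out the very part that distinguishes it. Crab physiologists meet this in fragile hormone-storing organs: dissection easily loses the small regions holding one hormone, mimicking its release, while a peptide found throughout the organ barely changes.

Soil chemists meet it when washing separation salts from minerals. Organic carbon escapes too, probably as particles disperse and organic matter dissolves, so a soil that loses more seems to have held less. That brings me to your plan.

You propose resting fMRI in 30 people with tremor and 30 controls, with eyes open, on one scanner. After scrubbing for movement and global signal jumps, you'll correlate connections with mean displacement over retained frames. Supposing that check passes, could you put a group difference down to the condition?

Your evidence of quality comes from what preparation spares, and uneven losses can hide behind such evidence. Scrubbing is your washing, and mean displacement is your untroubled control peptide. Patients might lose far more frames yet show ordinary averages, and you could mistake the consequences for disease.

A pass leaves dependence on data loss untested. Keep scrubbing, since your discards really are spoiled, but also correlate connections with scrubbed-frame count and proportion retained. Look for more than 95% overlap with each measure's permutation null. Should any miss, rework the denoising or exclusions and test all three again. Please settle this before looking at the group difference.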